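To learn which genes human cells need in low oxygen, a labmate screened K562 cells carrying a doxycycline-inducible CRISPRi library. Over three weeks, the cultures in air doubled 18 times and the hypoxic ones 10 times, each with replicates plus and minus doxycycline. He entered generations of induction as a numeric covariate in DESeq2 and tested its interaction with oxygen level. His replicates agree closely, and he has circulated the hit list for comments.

That covariate assumes steady depletion per doubling. If depletion levels off, shared requirements look hypoxia-specific, and every replicate repeats the error. Check whether air versus hypoxia log2 fold changes form a line of slope 1.8. If they do not, compute each guide's doublings as culture doublings + log2((induced + 0.5)/baseline), using counts per million and the mean uninduced baseline. Apply cyclic LOESS across all induced samples. Regenerate counts as baseline × 2^(corrected doublings − culture doublings), restore library sizes and refit, switching to a doxycycline indicator if the new slope is near one. This can also erase real global effects, so verify hits individually.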